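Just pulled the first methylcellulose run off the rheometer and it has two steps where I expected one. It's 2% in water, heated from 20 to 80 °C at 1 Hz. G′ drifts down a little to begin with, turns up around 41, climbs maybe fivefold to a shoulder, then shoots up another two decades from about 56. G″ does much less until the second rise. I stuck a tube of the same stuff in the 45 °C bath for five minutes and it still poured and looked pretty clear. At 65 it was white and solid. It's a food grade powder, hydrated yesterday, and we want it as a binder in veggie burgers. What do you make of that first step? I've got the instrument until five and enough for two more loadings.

The first step is probably real, as methylcellulose often stiffens in two stages. It's usually attributed to the most methylated segments associating loosely, while the second rise is fibril formation, which gives the strong, white gel. Your tubes fit this, because five times a tiny G′ can still pour. Clusters can lift G′ before they join into a network, so 41 °C is probably a pre-gel onset, though that doesn't hold for every sample and needs checking.

The main alternative is a surface film or drying edge, which can also lift G′ with little change in G″. First check that the torque around 41 °C is comfortably above the instrument's minimum, then use your loadings this way:

1. Repeat the same ramp with light mineral oil around the freshly loaded edge. If the shoulder disappears, suspect the exposed surface. If it persists, drying is unlikely, though an adsorbed film remains possible. Pause at 48 °C for a quick sweep from 1 to 30 rad/s: tan δ falling with frequency suggests it hasn't gelled yet. Finish the ramp, then cool to 20 °C at 1 to 2 °C/min, still measuring, to find where the gel melts.
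2. Mimic cooking by heating quickly to 75 °C, holding for five minutes, then cooling to 55 °C. Finish with a strain sweep from 0.1 to 100% to see how much deformation it tolerates at eating temperature.

Allow about two and a half hours for both. For burgers, the second rise does the binding, and yours comes comfortably below cooking temperature. Salt will lower it, so stir your recipe's amount, calculated on the water content, into the last sample while cold.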